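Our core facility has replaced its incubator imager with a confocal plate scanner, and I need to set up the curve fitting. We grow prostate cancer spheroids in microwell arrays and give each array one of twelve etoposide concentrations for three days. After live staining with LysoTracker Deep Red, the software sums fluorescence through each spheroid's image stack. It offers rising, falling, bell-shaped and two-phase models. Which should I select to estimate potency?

Start with the falling model. Summing a stack gives total fluorescence, and because Deep Red collects in the viable outer cells, that total reports how much living tissue remains. Etoposide can induce senescence, which makes the bell shape tempting. Over three days, however, expect lost growth to outweigh any small gain in brightness, so the sum should decline even while spheroids look intact.

Keep staining time and scanner settings fixed, subtract background, and divide each sum by the vehicle average. Fit one descending sigmoid unless you see an intermediate plateau. In that case, fit two downward phases, which usually reflect reduced growth followed by killing. Take each EC50 halfway between that phase's upper and lower levels. Include plenty of low concentrations, because the decline can begin well before visible damage.

Support for this readout comes from a narrow range of models, and confocal signal weakens with depth. Finish your first run by measuring ATP in the imaged arrays, and look for EC50 agreement within roughly a factor of two.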